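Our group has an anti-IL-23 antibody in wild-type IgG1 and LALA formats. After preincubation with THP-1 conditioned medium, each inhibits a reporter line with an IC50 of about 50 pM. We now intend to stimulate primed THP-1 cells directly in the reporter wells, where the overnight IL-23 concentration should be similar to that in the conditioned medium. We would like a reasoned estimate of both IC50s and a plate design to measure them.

Plan on about 50 pM for the wild type and 500 pM for LALA, allowing 250-1,000 pM for the latter.

To derive this, write co-culture IC50 = baseline × D/A, where D is the added difficulty of the format and A is the benefit of anchoring.

The baseline comes from antibody that had time to bind before any receptor was present. Living producers remove that head start by releasing concentrated cytokine near reporters for hours. Matching bulk IL-23 does not reproduce this, so take D as roughly 10.

LALA cannot anchor to CD64, so A = 1 and its IC50 becomes 500 pM. Wild type captures cytokine on the producer's surface, making A roughly equal to D and returning it to 50 pM. Assuming D = 1 would give 50 and 5 pM, which is the right ratio with both values tenfold too low.

1. Reconfirm both baselines in premixed conditioned medium.
2. Prepare twelve threefold dilutions from 100 nM, which is 100 times the highest expected IC50.
3. Prime THP-1 cells overnight with 10 ng/mL IFNγ and verify CD64 expression.
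4. Seed 250,000 producers and 20,000 reporters per well of a 96-well plate. Add antibody together with 8 µg/mL R848.
5. Read at the peak of an antibody-free time course, around 16 hours.
6. Fit four-parameter curves, confirm both plateaus, and average log IC50s across experiments. Give each shift from baseline as well as the ratio between formats.
7. Verify that potency follows the Fc only in co-culture, swapping in both directions where possible. Measure IL-23 transcripts for altered production, and test whether CD64 blockade raises the wild-type IC50.

D and A are range-finding estimates with an inferred mechanism, supported by just one cytokine and producer line. Expect no anchoring on producers without Fc receptors. Human IgG could reduce the advantage seen in bovine serum, and clinical benefit is unproven.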